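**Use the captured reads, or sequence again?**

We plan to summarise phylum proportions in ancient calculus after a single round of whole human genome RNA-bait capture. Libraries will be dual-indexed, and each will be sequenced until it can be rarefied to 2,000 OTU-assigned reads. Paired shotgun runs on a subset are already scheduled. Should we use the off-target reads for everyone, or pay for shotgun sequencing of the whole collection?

**Best answer**

Reusing data enriched for something else raises the question of whether enough usable material survives. This capture can halve the fraction of apparent 16S reads assigned in calculus, even with the 16S proportion unchanged, and nobody knows why. That catches people out when they set depth from shotgun yields and end up with too few assigned reads.

Your stopping point is already defined in assigned reads, and you want only phyla. With this protocol, phylum proportions remain similar to shotgun ones at around 1,700 assigned reads, which you will exceed. Use the off-target reads and rarefy as planned.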